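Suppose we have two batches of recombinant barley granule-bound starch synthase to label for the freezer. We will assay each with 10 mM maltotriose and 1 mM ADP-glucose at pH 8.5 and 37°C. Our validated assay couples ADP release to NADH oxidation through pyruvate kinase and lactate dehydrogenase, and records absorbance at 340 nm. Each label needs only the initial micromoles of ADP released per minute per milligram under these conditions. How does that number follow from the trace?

Take the initial linear slope of the trace and subtract the blank slope. Call the magnitude of the result S, in absorbance units per minute.

Each glucose transfer releases one ADP. Pyruvate kinase uses that ADP to make one pyruvate, and lactate dehydrogenase reduces the pyruvate at the cost of one NADH. NADH therefore disappears as fast as ADP appears.

By the Beer–Lambert law, that rate is S/(6.22 × l) in mM per minute, where l is the path length in centimeters and 6.22 is the millimolar absorption coefficient of NADH. Since 1 mM equals one micromole per milliliter, a reaction of V milliliters containing m milligrams of synthase gives:

Specific activity = S × V/(6.22 × l × m).

This enzyme's change in behavior around seven to eight glucose units matters when a rate is carried over to other lengths, or when products are used to infer whether chains stay bound. These labels concern only initial ADP release on one fixed acceptor, and the stoichiometry holds whether a chain is kept or released. Calculate the value for each batch and record it as specific activity on maltotriose.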